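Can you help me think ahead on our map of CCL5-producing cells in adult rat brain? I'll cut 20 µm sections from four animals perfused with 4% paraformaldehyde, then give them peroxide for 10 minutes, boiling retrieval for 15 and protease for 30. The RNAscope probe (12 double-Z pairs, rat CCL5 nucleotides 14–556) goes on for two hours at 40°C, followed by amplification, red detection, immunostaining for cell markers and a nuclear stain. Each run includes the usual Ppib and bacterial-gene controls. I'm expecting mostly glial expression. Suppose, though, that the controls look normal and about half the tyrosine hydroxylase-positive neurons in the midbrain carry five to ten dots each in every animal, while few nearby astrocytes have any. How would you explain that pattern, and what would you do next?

Let's follow the message from cell to dot. Perfusion fixes it in place, then retrieval and protease expose it. Some is lost or stays masked, especially in fine astrocyte processes that are hard to assign, but that lowers counts without creating neuronal dots. Normal Ppib in those astrocytes would argue against selective loss.

Could the probe land elsewhere? Amplification needs adjacent Z probes, and a visible dot generally needs several pairs, so an unrelated transcript would require extensive matching sequence. Sticky tissue, endogenous enzyme or autofluorescence should also show up with the bacterial probe. Neither route plausibly gives five to ten dots in half these neurons in every animal.

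Could we be crediting neurons with dots from overlying glia? In 20 µm sections that will happen occasionally, but nearby astrocytes are mostly blank, and confocal stacks can place the dots within cell bodies.

Our best reading is that a subset of midbrain dopamine neurons really expresses modest amounts of CCL5 mRNA, while resting local astrocytes express little. Next we would map those neurons across the ventral tegmental area and substantia nigra, and confirm the transcript by RT-PCR on captured neurons. We would then look for CCL5 protein, since message alone doesn't establish production or release.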